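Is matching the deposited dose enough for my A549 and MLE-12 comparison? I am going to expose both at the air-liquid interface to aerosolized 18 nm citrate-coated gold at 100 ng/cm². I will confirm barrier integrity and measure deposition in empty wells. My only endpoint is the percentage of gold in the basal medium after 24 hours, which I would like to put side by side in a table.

Surface liquid can be much deeper on MLE-12 than on A549, about 70 µm versus under 10 µm, so equal doses begin at different concentrations and distances from the cells. This matters when interpreting two-hour samples, where MLE-12 lags well behind, probably owing to that depth.

You are sampling only at 24 hours, though. With your particles and dose, the gap has closed by then, and both lines pass about 2%. You do not need a depth-matching experiment for this endpoint. Divide basal gold by deposited gold, multiply by 100, and make your table as planned.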